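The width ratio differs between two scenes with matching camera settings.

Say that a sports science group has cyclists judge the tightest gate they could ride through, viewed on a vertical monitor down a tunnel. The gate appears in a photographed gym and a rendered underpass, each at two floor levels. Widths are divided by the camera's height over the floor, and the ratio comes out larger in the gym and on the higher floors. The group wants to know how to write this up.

A quick write-up would call the riders more cautious in those conditions, treating the divisor as the eye height they experienced. It need not be. On this type of display, apparent eye level can be displaced well above or below the vanishing point according to the scene, and it travels upward with the floor.

To resolve this, end each rider's gate session with eye-level settings, preserving posture and viewing distances. Display a 90 cm gate and collect eight placements of a thin horizontal line per scene and floor, half from each vertical extreme. Use a random order, and include a plain screen to reveal any general setting bias.

Calculate subjective eye height as hD/d. Here h runs on screen from that condition's gate base to the mean placement, D is the gate's simulated distance, and d is the monitor's distance.

Give width over subjective height next to the original ratio, with confidence intervals on within-rider comparisons. The new divisor may not remove the differences. If it clearly evens them out, report support for subjective scaling. If both ratios still shift, turn to the scenes' other size cues.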